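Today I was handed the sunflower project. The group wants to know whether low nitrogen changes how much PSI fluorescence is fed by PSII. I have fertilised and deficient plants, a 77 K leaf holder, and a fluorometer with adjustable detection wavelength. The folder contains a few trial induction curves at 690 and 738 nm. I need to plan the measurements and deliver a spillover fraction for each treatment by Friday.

I should map Fv/Fm across the far red first, put my PSI channel at the lowest point, and estimate how much PSII light is left there. The 738 nm traces are bright, but part of their rise will be PSII's own emission, which looks just like transfer. Jumping to 770 nm won't rescue me, since PSII trails off more slowly than PSI out there. I expect the best spot near 750 nm.

Is it worth the discs? Uncorrected, I would get S + γ(1 − S), where S is true spillover and γ is PSII's share of Fm. A share of 10–20% would add around 0.1. Nitrogen supply might alter γ too, so each treatment needs its own scan.

I'll start every leaf with thirty minutes of weak far-red light. That sets State 1, which brings out the tail and also raises spillover, so I must state it in the report.

Then I'll collect R = Fv/Fm at 690 nm and from 730 to 780 nm in 10 nm steps. Each induction uses up a disc, so I need plenty of matched replicates. I also need the emission spectrum at Fm.

My spreadsheet will compute γ(λ) = (a + bλ)/Fm(λ) and predict R(λ) = γ·R690 + (1 − γ)·RI. The solver can minimise squared errors over the six far-red points by adjusting a, b and RI, which is PSI's own Fv/Fm. A second run with a gently bending, falling tail will show how much my straight line matters.

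I'll distrust any solution that misses the trough, fails to put RI below every R, or sends γ outside zero to R/R690.

Finally, I'll take S = (R/R690 − γ)/(1 − γ) at the minimum and show it for γ = 0–0.20 as well, since γ is only fitted and experience across species is slim. I am assuming that 690 nm is all PSII, that neither photosystem's ratio varies with wavelength, and that intrinsic PSI emission holds still during induction.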